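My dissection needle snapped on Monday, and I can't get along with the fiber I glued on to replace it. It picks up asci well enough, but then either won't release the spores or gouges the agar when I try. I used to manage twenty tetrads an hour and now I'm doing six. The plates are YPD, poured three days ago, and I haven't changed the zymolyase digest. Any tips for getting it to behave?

Most likely the tip isn't meeting the agar flat, because the fiber either broke at an angle or was glued on tilted. Spores transfer through the film of water between the flat face and the plate, so a slanted tip digs in before it lets go.

Touch it lightly to an empty patch while watching through the microscope. A good tip makes a complete circle all at once. If you get a crescent, inspect the fiber from the side. Remount it if it leans, and replace it if the end is slanted or chipped.

For a new one, use glass fiber about 50 microns across. Nick it lightly with a fresh blade or carbide scribe and pull it apart, or ask an optics lab for a fiber cleaver. Cut a dozen, pick the squarest under magnification, and glue it vertically with about a centimeter free, since longer fibers whip. Mount a spare while you're there.

If the footprint is already round, clean the tip with water and then ethanol, and recut it if superglue has fogged the face. Release spores by just making contact and tapping the bench. Plates are a less likely culprit, but try an older one, or dry yours open for 20 minutes if they glisten. Failing that, buy a ready-made needle for your manipulator.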